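A signal that cells produce for us can change because we have disturbed its production.

Fly geneticists track the gene regulator Yorkie through two downstream products. Overactive growth signalling lowers both, although Yorkie's own activity is not detectably reduced. Possibly a death-promoting response removes them by a separate route.

Cancer biologists identify senescent cells with an enzyme-driven stain. Brief treatment with the lysosome inhibitor bafilomycin can erase the staining while other signs of senescence persist, probably by disabling the enzyme. In both fields, the messenger changes independently of the message.

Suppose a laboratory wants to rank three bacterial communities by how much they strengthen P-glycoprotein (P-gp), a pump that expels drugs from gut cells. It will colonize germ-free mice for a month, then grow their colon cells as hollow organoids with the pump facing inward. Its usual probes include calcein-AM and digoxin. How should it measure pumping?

With a perturbation this broad, any probe needing cellular processing risks reporting the processing. Calcein-AM glows only after esterases cleave it, much as the senescence stain needs its enzyme. Brightness normally means weak pumping, so an esterase-inducing community could be wrongly ranked last.

Colonization can indeed boost carboxylesterases alongside P-gp, the likely but unproven reason that colonoids can brighten while gaining pump. Since they also trap exported dye, brightness cannot order the communities. The laboratory should grow leak-tested monolayers on permeable inserts, measure digoxin passage in both directions, and rank communities by the efflux that the inhibitor tariquidar removes.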